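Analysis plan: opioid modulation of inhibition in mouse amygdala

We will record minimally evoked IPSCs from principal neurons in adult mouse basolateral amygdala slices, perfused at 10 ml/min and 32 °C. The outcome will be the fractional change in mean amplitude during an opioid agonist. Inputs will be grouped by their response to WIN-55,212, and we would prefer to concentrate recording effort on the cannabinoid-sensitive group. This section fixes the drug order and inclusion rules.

The usual choice is WIN last, which prevents early selection. In rapidly perfused, warm juvenile rat CA1, suppression from 2 minutes of 1 µM WIN reverses after about 5 minutes of washing, but mouse amygdala needs its own check. We will give vehicle, then that pulse, wash for 5–10 minutes, and add a CB1 antagonist. Passing requires a dip only with WIN, recovery, and no greater antagonist effect than in WIN-naive slices. If washout keeps failing, WIN goes last. Otherwise we will classify first, wash without antagonist, and analyze opioid responses only from inputs stably back at baseline.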